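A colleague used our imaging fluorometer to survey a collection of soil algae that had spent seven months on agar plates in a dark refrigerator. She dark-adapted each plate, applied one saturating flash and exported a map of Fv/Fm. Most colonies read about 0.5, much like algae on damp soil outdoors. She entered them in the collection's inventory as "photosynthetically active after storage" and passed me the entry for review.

The entry claims more than the maps show. Fv/Fm describes the potential efficiency of whatever photosystem II still fluoresces, so stored colonies can read 0.5 with no measurable electron transport. She should image a rapid light curve, using 20-second steps up to an irradiance that saturates fresh colonies. At each irradiance E, relative transport is 0.5 × E × (Fm′ − F)/Fm′, where F and Fm′ are fluorescence before and during the flash. Only colonies with measurable transport count as active. Until then, the inventory should say only that variable fluorescence persists.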